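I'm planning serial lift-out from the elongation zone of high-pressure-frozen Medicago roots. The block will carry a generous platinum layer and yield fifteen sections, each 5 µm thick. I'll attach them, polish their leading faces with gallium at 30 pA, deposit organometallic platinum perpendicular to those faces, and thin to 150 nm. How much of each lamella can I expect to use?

That depends partly on what the polishing beam strikes first, and in your plan it strikes exposed sample. An uneven entry surface probably acts like a ragged stencil, leaving flutes in the wall beneath however slowly you mill. A deposit on a fluted wall can have gaps, which let later milling advance unevenly.

The generous layer on your block won't cover the tops created by slicing. Those tops are the stencil, and the leading faces are the walls. Perpendicular deposition doesn't eliminate the gaps either. I can't give you a percentage, but you may lose strips of each lamella to curtaining, despite a very slow polish.

I would put a thin cap on the tops as soon as all fifteen are secure. About 20 seconds of organometallic platinum, with the grid facing the injector, is a starting point. You can then polish through it at 1 nA and 30 kV, and coat the faces for about 60 seconds at 10°. The gain hasn't been quantified, and other groups have had mixed success, so estimate your usable area from a trial section in cryo-TEM. Adjust both deposition times on it until the cap survives polishing and a thin, continuous front layer survives thinning.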